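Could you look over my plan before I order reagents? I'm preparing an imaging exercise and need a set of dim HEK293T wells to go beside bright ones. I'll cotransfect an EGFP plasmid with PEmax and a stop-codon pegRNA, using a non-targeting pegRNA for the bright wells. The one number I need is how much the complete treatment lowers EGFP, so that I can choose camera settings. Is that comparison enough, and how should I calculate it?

A fall in reporter protein adds together everything a treatment does, whether or not it happens through the intended edit. That causes trouble when someone reads the fall as editing efficiency. With plasmid reporters in HEK293T cells, a targeted nickase lacking reverse transcriptase gives modestly less EGFP than a non-targeted editor, so a claim about editing needs nickase controls and amplicon sequencing.

You want the total dimming, and your comparison measures exactly that. Your camera will see the same brightness whatever lowered the protein. The non-targeting guide is the right control, and you can do without the nickase and the sequencing.

Here is how I would run it.

1. Seed replicate wells at the same density for both conditions. Add a few untransfected wells to measure autofluorescence.

2. Put the two pegRNAs in the same GFP-free backbone, so that the reporter is the only source of EGFP.

3. Give both conditions the same amounts of DNA. In a 24-well plate, a reasonable start is 900 ng of PEmax plasmid, 300 ng of pegRNA plasmid and 30 ng of reporter per well.

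4. Image at 48 hours, and keep that timing for the exercise. Set the exposure on the bright wells so that they do not saturate, then use it for every well.

5. Measure mean green signal over comparable areas of cells, and subtract the value from the untransfected wells.

6. Calculate percent reduction as 100 × (1 − targeting signal ÷ non-targeting signal). Repeat on separate days to learn how much variation your camera settings must accommodate.

7. Check that the dim wells are still visible above autofluorescence at your chosen exposure.

Order the reagents for the two conditions you planned, and describe the result in your handout as the reduction in EGFP produced by the treatment.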